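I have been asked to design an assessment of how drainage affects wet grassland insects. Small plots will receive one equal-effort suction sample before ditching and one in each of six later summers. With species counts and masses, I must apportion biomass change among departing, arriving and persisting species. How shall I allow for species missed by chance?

With nothing sampled twice at once, I'm tempted to manufacture replicates across the intervention. But an error estimate that straddles an intervention takes in its effect. Shuffling pooled wet and drained catches into their original totals would preserve any drop in numbers and mix in real turnover. After subtraction, drainage would seem milder than it is.

Each catch must provide its own comparison, then. I'll assign its individuals randomly to A or B, taking A's size from a Poisson distribution with mean N/2 for a catch of N, and keeping both halves nonempty. Partitioning them against each other, both ways, sets the zero-year point. I'll then compare the same halves across summers, A with A and B with B, and measure how far each component departs from that point, in biomass per half-sample.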